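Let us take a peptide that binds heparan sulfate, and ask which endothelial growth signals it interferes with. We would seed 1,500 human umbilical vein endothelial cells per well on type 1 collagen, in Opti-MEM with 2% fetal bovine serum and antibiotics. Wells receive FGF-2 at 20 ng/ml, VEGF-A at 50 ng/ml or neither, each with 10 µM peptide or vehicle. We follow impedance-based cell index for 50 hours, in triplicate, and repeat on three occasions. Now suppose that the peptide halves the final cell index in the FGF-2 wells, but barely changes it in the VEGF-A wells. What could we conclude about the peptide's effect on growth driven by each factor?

We could conclude that, at 10 µM, the peptide inhibits FGF-2-driven growth while largely sparing growth with VEGF-A, reading each response against the wells without added factor. Might growth factors in the 2% serum be the real target? Every well contains the same serum, so if the peptide were blocking serum-driven growth, we would expect a substantial fall in the VEGF-A wells too. General toxicity or poorer attachment to collagen should likewise affect both groups. Our wells without added factor also measure the serum's contribution directly, with and without peptide. The selective effect fits with the peptide competing for the heparan sulfate that FGF-2 needs to signal through its receptor.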